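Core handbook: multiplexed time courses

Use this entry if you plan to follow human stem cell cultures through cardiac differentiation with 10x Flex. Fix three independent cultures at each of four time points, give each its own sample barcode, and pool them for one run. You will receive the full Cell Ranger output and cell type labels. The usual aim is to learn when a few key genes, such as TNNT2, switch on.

A hasty gene plot can pass off one probe's signal as three probes agreeing. One probe can dominate in pancreatic organoid cultures, so check here.

1. Open the raw probe-by-barcode matrix, because default sums hide imbalance.
2. Pool each key gene's probes separately by sample and cell type, including negative cells to reveal stray signal.
3. Compare totals, then normalized fold changes, since a constant factor cancels.
4. Use another assay for disagreement beyond replicate scatter, overly sparse probes, signal clearly above ambient in negative cells, or comparisons between genes. Otherwise, keep the sums.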